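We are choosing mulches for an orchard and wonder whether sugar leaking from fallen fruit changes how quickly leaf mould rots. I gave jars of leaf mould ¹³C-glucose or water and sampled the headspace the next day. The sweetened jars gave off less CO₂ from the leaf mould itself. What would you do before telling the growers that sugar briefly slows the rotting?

Measure gross nitrogen mineralisation by ¹⁵N pool dilution alongside fresh gas jars. Sugar can replace leaf mould as fuel while microbes keep decomposing it for nitrogen.

Label parallel sugar and water jars with ¹⁵NH₄Cl (about 3 mg N/kg, 99 atom%). Extract with KCl immediately and after 4 and 24 hours. From ammonium-N (M), its ¹⁵N atom% excess (E) and elapsed time (t), calculate [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ).

Should sugar raise this rate while lowering native CO₂, the fluxes are decoupled, and you cannot claim slower rotting. Evidence for this response is narrow, so test several doses yourself.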